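The dye Alexa647 is about as large as the small inhibitor it labels in one probe for the enzyme BACE1. It weakens inhibition roughly tenfold, while Alexa488 strengthens it, possibly because dye shape and charge affect contact with the enzyme.

A blue fluorescent tag, mTagBFP2, can make internal yeast proteins seem to lie at the cell surface too. Nobody knows why, and GFP versions lack this artifact. The mechanisms may differ, but in each case one labelled form misrepresents the molecule underneath.

**Apply it**

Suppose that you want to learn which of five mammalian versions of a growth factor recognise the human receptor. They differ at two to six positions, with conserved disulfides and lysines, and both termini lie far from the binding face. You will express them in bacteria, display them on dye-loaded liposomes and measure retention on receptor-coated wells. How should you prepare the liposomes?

Each protein will be seen only while joined to something bulky, which can hinder native contacts or add new ones.

| Molecule | Addition | Possible misreading |
|---|---|---|
| Inhibitor | Dye | It inhibits poorly. |
| Yeast protein | Blue tag | It moves to the surface. |
| Growth factor | Liposome linkage | It cannot recognise the human receptor. |

The first two call for a different label. Here you can keep the liposome and control where it joins.

**What to do**

Conserved lysines make EDC/sulfo-NHS coupling look fair, but a few differences elsewhere can wipe out a true binder's signal, probably through altered loading or orientation. The frequency is unknown, so any negative obtained that way remains a possible artifact.

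Instead, put an Avi-tag at the same terminus of all five, biotinylate with BirA and clear the free biotin. Load portions of one streptavidin liposome batch, titrating from about 1–4 nM protein with 1 µM lipid. Excess can lower the signal, so compare equal loadings at or below the peak, with blocker-only wells for each species.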